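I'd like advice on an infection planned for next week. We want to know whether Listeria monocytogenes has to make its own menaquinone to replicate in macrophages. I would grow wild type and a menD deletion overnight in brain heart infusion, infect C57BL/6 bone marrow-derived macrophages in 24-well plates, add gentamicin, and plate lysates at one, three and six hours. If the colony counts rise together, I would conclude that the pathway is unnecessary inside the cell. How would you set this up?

Add an inoculum grown in minimal medium with limiting menaquinone, and test it with and without menaquinone added back during infection. Coming from rich broth, a menD mutant multiplies normally in these macrophages for several hours, probably on cofactor it brings along. After limitation, its multiplication is impaired. Your current design would miss that defect.

1. Grow both strains overnight in three ways: in brain heart infusion, in minimal medium with ample menaquinone, and in the same minimal medium with 25 ng/ml. The last is the essential condition. Do not leave menaquinone out altogether, because the mutant will not grow.

2. Wash the bacteria and infect with equal viable counts. Plate each inoculum to confirm the dose.

3. Split each of the six strain and preculture combinations between two sets of wells. Supply 50 μg/ml menaquinone to the infected cells in one set and the same amount of solvent to the other.

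4. Apply gentamicin as usual, and take your one-hour sample once extracellular bacteria have been killed. Sample again at three and six hours.

5. For each condition, calculate doublings as log2(later count / one-hour count). Limited mutants invade slightly less well, so dividing by the inoculum would make poor entry look like poor replication.

6. Compare the mutant with wild type from the same preculture and treatment, across independent infections.

If the mutant also struggles after minimal medium with ample menaquinone, investigate the medium or a missing pathway intermediate. If add-back does nothing, check whether the supplement reaches the bacteria, whether starvation has damaged them, or whether they lack an intermediate that menaquinone cannot replace. If only the limited mutant falls behind and add-back rescues it, report that menaquinone synthesis is required for normal growth in macrophages in a way that depends on prior supply.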